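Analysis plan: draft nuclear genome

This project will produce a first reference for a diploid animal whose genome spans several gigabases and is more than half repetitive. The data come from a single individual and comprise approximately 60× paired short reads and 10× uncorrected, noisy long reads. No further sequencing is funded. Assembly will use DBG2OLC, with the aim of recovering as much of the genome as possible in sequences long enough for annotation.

Anchor selection. We will build unscaffolded contigs and plot their depth against length. Taking D as the depth at which long contigs concentrate, we will retain those exceeding 300 bp with depths from 0.5D to 1.5D, refined by inspection. A lower floor will also be tested, because heterozygous and sex-linked contigs can be real at half depth.

Rationale. The full set would introduce false overlaps through collapsed repeats, along with erroneous and uninformative anchors. Removal of most contigs, and approaching half their bases, is acceptable. Excluded sequence remains available in the long reads, and cleaner overlaps can increase both assembly size and contiguity.

Assembly. Long reads of at least 1 kb will be assembled with `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1`, setting `LD 0` for each new contig set. Consensus will use the matching contigs, followed by short-read polishing.

Evaluation. As no typical benefit is established, an unfiltered control will share all settings. We will judge N50 and total length alongside BUSCO recovery, proper pairing, and depth and insert-size distributions.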